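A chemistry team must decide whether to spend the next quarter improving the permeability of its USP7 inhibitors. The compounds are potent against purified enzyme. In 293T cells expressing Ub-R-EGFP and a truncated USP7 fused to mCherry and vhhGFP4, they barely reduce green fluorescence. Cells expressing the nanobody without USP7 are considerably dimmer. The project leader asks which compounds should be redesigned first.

**1. Do these data justify a permeability campaign?**

They do not. A tightly bound USP7 fusion can stabilize the reporter almost completely without catalysis, well beyond the effect of the nanobody alone. A compound that enters cells and inhibits perfectly could thus look identical to one that never enters. A bright, catalytically dead fusion would expose this problem.

**2. What should the team change before choosing compounds?**

It should loosen the tether with the nanobody substitution R35Q. Expect to sacrifice about half the active rescue while removing most of the background. Compare active, dead and enzyme-free versions at equivalent mCherry expression, and require a strong signal from the active version alone. Then confirm that the validated inhibitor FT671 dims it. Background subtraction cannot replace this repair because almost no signal would remain.

**3. When would redesign be warranted?**

The team should obtain IC50 values from 16–24 hour treatments in the repaired assay. Compounds that remain unusually weak relative to their biochemical potency merit direct permeability measurements. Redesign for permeability should follow only if those confirm poor entry, since efflux, serum binding and instability also reduce potency.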